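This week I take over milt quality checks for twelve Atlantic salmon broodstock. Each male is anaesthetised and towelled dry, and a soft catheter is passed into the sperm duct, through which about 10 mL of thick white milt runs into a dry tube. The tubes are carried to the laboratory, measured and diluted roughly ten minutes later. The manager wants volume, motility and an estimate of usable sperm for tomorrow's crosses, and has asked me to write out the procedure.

The step I want to think about is the wait before dilution. Such a gap is harmful when urine mixes with milt during stripping, as it almost inevitably does in Senegalese sole, with their minute yields and narrow pore. The urine apparently triggers the sperm, and they deteriorate while someone transfers and measures them. The remedy in that case is to collect directly into a syringe containing extender.

Here the catheter sits inside the sperm duct, so the milt bypasses the place where urine would join it. Clean salmon sperm remain immotile in seminal plasma, and ten cold minutes are no concern. I will keep dry collection and write it up as follows.

1. Dry the vent, insert the catheter gently and collect into one labelled tube per male, keeping tank water out.
2. Carry the tubes over ice without letting them freeze.
3. Read each volume directly from the tube.
4. Add our salmonid extender at its specified ratio. Record the dilution factor as total volume divided by milt volume.
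5. Activate a small aliquot in our usual activating solution and score it at a fixed early time, such as ten seconds, because salmon sperm swim only briefly. Do this three times per male, and reject samples with little or no movement.
6. Count sperm in a counting chamber, correcting for any extra dilution made for the count, to get the concentration in the extended milt.
7. Store the samples in shallow layers at 4°C, and score them again tomorrow before use.
8. Multiply each diluted volume by its concentration and tomorrow's motile fraction to get the number of motile sperm available.

That gives the manager all three figures, and the crew can collect exactly as they do now.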